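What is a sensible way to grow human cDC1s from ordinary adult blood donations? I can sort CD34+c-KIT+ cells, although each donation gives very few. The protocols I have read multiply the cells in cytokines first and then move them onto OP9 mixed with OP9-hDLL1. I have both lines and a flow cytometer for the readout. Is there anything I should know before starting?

Put the freshly sorted cells straight onto human bone marrow mesenchymal stromal cells (MSCs) mixed 3:1 with OP9-hDLL1. The protocols you describe were built for cord or mobilized blood. Ordinary adult progenitors may stall in cytokines alone and do badly on purely mouse stroma. Using MSCs in place of parental OP9 can give around ten times as many live cells, about 100 per progenitor, with a larger cDC1-like share.

Irradiate the MSCs at 16 Gy and OP9-hDLL1 at 30 Gy. Seed 2,250 and 750, respectively, per well of a round-bottom 96-well plate in IMDM with 10% fetal calf serum, antibiotics and 50 µM β-mercaptoethanol. Next day, rinse gently and add 1,000 progenitors. Include FLT3L (100 ng/mL), SCF, TPO and GM-CSF (5 ng/mL each), IL-7 (1 ng/mL) and M-CSF (0.5 ng/mL). Change half the medium, with cytokines, every six to seven days, and harvest at days 14–21.

Experience varies between labs, and serum-free OP9 cultures can also work. Split your first donation between both feeder mixtures and count XCR1+CLEC9A+ cells, since CD141 also stains monocytic cells.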